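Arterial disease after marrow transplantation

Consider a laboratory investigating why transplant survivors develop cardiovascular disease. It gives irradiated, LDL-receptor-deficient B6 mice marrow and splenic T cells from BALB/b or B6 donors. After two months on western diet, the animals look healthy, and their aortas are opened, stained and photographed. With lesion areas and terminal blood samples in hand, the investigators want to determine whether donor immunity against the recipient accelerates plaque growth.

Plaque area in a marrow chimera reflects the donor's inherited susceptibility as well as any alloresponse, because the graft supplies lesion macrophages. B6 mice are susceptible and BALB strains are resistant. A BALB/b graft may consequently produce less plaque than a syngeneic graft while its T cells are making disease worse. These two groups cannot separate the influences.

The experiment should be repeated with each donor's marrow given both alone and with T cells. The BALB/b pair is the primary comparison, since marrow alone preserves donor genetics while causing little graft-versus-host disease. The B6 pair serves only to establish whether the effect requires mismatch.

Within each pair, subtract the marrow-only mean from the mean with T cells. Expect an increase for BALB/b and little change for B6, and test the contrast as a donor-by-T-cell interaction. Measure cholesterol too, because an increase need not reflect direct arterial injury.

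Donor background is the likely but unproven cause of the misleading ranking, and findings are inconsistent between laboratories. Check the pattern in a pilot before fixing group sizes.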